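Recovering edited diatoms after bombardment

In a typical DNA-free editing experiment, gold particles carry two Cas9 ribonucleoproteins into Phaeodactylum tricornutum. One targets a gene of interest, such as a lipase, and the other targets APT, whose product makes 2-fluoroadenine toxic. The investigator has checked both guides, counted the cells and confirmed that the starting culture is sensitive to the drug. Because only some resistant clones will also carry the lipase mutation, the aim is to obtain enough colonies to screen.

The selective medium should contain adenine as well as the drug. Per litre of half-salinity L1 agar, use 5 mg adenine free base (37 µM) and 1.53 mg 2-fluoroadenine (10 µM). This combination markedly increases the recovery of APT knockouts while continuing to suppress unedited cells.

Two reasonable arguments lead workers to omit the supplement. The mutants lack the enzyme that salvages it, and the dose visibly damages wild-type cultures. Neither argument addresses the survival of newly edited cells, which is the proper test of a selection medium. Why adenine helps remains unknown.

After bombardment, leave the cells unselected for two days to allow residual APT to decline. Transfer the entire population to the supplemented agar at several densities and incubate for two weeks or more. Purify colonies by restreaking, then genotype both alleles of each target.

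Since direct evidence is sparse, each laboratory should measure the gain by dividing a pilot equally between drug plates with and without adenine. Score confirmed mutants per cell plated, and require clear guide-free controls on both media.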